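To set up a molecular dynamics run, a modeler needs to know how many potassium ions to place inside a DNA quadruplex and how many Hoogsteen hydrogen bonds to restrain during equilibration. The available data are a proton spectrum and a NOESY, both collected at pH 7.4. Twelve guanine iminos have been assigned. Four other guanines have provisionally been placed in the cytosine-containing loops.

An imino peak appears when a proton is protected from water and its frequency is either steady or rapidly averaged. A quartet supplies the protection, but its neighbors influence the frequency. When loop cytosines pair above it and change protonation over microseconds to milliseconds, all four lines can become too broad to see.

A stack of n quartets has 8n Hoogsteen bonds and n − 1 ion sites between layers. Twelve visible iminos therefore fit either 24 bonds and two sites or, with one layer hidden, 32 bonds and three sites.

Exchange broadening fades when one state dominates, so acid can distinguish these models. Lower temperature may leave the loop still moving. Request spectra of the existing sample from pH 4.5 to 9.4, including 5.0 and 5.8, with no fresh annealing. In the fullest spectrum, calculate n = A/(4a), with A the conformer's summed Hoogsteen imino area and a its mean single-proton area.

Not every fold behaves this way, and evidence is sparse. Build the model only after cyclic H1–H8 NOEs confirm each layer and the aromatic signals show that the same fold persists at pH 7.4.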